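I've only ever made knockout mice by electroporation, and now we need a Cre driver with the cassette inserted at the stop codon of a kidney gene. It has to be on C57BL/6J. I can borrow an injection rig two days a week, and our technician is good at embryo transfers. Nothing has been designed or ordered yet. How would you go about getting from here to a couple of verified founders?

I'd insert P2A-Cre immediately before the stop codon by pronuclear injection of a long single-stranded donor. Check MGI first for an existing driver.

Test two or three guides cutting within about 10 bases of the stop by electroporation. Then order a sequence-verified donor with 100-base arms that destroys the best guide's site.

Inject C57BL/6J zygotes with about 30 ng/µl Cas9 protein, 15 ng/µl guide and 10 ng/µl donor. After practising, allow 200 to 300 zygotes, transferring 20 to 25 per recipient. If injection survival stays poor, use an AAV6 donor with your usual electroporation.

Screen both junctions from outside the arms and sequence the whole insert. Breed two or three founders, confirming copy number in F1s and kidney specificity with Ai14. Expect founders in four to six months.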